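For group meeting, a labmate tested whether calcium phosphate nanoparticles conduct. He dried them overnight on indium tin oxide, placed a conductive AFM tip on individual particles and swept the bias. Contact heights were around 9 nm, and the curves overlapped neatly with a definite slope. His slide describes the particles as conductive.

That label needs a control, because leakage can give insulators equally tidy curves up to around 20 nm, well past tunnelling distance. The range is inconsistent across labs and sometimes much shorter, so he should measure it here. Using the same substrate, tip type and conditions, he should sweep vaterite and gold particles of various heights and plot the near-zero-bias slope against tip height. His points count only above the height where vaterite reaches the noise and gold remains conductive. Below it, they demonstrate neither conduction nor insulation.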